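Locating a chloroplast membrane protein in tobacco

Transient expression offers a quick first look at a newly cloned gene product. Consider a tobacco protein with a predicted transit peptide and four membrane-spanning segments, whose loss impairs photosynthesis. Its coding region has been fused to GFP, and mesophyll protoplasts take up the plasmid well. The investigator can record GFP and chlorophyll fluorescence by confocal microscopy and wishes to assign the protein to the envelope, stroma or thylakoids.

Conventional protocols rest the cells overnight in darkness, which can leave a thylakoid protein imported but stranded in the stroma. Insertion may need the stronger proton motive force of illuminated thylakoids, although this is unproven. The light requirement rests on narrow evidence from Arabidopsis, so check it in tobacco as follows.

1. Raise donors under a reversed cycle of 12 hours light and 12 hours dark. Overnight illumination then matches their day, which favors healthy protoplasts.
2. Co-transfect an inner envelope marker, since poor chlorophyll overlap cannot separate envelope from stroma. Prepare a soluble stromal marker control too.
3. Wash each sample and divide it between two plates in W5 solution. Hold both at 22 °C for 12 hours, one at the plants' growth light and one dark. This is the decisive step.
4. Calculate Pearson correlations with chlorophyll and the envelope marker in about 16 cells per condition.

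Expect chlorophyll values near zero for stroma and around 0.7 for thylakoids. If the fusion shifts onto chlorophyll in light and the stromal control does not, assign its destination from illuminated cells. Proof of insertion requires biochemistry.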